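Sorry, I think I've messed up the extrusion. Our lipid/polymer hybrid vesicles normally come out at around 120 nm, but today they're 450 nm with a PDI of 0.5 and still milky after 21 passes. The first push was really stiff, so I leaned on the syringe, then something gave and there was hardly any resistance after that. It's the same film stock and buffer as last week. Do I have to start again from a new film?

No, you can almost certainly rescue this batch. It sounds as though the membrane tore on that first push, so the remaining passes went through the hole. That's a common mishap, and it doesn't harm the material.

Collect the suspension in a clean vial and open the extruder. A split confirms it, but replace the membrane and filter supports even if you can't see one. Check the O-rings and syringe barrels too. If you've lost volume or the housing is wet, a seal may have given way instead. Reassemble with everything wetted and pass buffer through to check for leaks.

Before reloading, deal with the stiffness, which most likely came from large aggregates blocking the pores or from a sample that was too cool. If your lipid needs heating, hold the loaded extruder at least 10 °C above its transition temperature for ten minutes before pushing. To break up aggregates, warm and vortex the suspension until no flakes remain, then give it five freeze-thaw cycles if any cargo will tolerate them.

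Next, do about 11 passes through a 400 nm membrane, followed by 21 through your usual one. Use slow, steady thumb pressure and finish in the opposite syringe, so that unextruded material stays behind. If it gets very stiff again, stop and fit a fresh membrane or add a 200 nm step. You should feel some resistance throughout and see the milkiness fade within the first several passes at the final pore size.

If DLS comes back near 120 nm with a PDI below about 0.2, carry on as normal. Some material may have stayed on the torn membrane, so check the concentration if it matters downstream. I'd only make a new film if lumps won't disperse or you've lost a lot of solid, since the lipid to polymer ratio may then have shifted.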